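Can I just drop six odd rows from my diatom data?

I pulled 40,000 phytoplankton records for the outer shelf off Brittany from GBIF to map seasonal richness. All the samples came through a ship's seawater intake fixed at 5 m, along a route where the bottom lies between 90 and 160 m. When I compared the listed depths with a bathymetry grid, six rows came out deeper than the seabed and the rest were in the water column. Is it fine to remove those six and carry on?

Yes, remove them and say so in your methods.

The time to hesitate is when a shelf download includes lots of grabs, dredges or bottom trawls. Those samples are taken at the very depth where the filter cuts, so modest inaccuracies may tip them below their pixel. Such compilations can lose something like half of their depth-bearing records and end up with hardly any benthos, while a simple test against the 500 m contour removes under 1%. You would then report each test by itself and set the pixel failures aside for inspection.

Your data are from the shelf too, but the intake sits at 5 m, with at least 85 m of water beneath it. Normal disagreement between a grid and the real seabed comes nowhere near that. A row that falls below the bottom cannot be describing your sampling correctly, and the ordinary filter is appropriate.

People's results with this filter vary, so verify yours by checking whether those six have a depth other than 5 m or a position off the route. Then go ahead with your seasonal maps.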